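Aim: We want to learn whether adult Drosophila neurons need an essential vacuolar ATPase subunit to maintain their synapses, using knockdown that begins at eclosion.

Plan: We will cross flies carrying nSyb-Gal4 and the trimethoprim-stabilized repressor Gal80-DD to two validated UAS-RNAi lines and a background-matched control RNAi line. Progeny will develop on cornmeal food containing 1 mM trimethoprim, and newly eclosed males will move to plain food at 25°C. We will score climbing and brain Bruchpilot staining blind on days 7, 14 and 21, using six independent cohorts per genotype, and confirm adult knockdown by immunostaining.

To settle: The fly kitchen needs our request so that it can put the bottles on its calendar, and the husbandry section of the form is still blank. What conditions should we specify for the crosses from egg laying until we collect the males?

Our repressor stays stable only while trimethoprim is present, and the animals get the drug only while they eat. Larvae stop feeding when they wander, so at 25°C they will spend more than four days without a fresh dose before eclosion. Moving males to plain food looks like the start of withdrawal, but withdrawal really begins before pupariation. Meanwhile, nSyb-Gal4 is expressed in the pupal brain as adult synapses form.

Some drug may carry over, since a pupa excretes very little, but we cannot assume that enough remains in neurons. If Gal80-DD fades early, the ATPase knockdown males could emerge with poorly built synapses while the controls emerge normal. By day 7, that would look like a failure of maintenance. Agreement between our two RNAi lines would not help, because both would share the timing problem, and staining older adults would confirm knockdown without dating its onset.

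Trimethoprim could also affect gut bacteria or growth, but every genotype receives the same food, so that is unlikely to create a specific RNAi phenotype. Raising the dose would not restore intake during metamorphosis. Ordinary yeast paste could make matters worse by letting larvae feed away from the drug, so the medicated food should be their only food.

Temperature is the one condition on the form that still reaches a pupa. Gal4-driven expression is generally weaker at 18°C, which should reduce RNAi production if repression lapses. Cooling also roughly doubles the pupal period, although drug loss and protein turnover should slow too. We therefore expect it to reduce early knockdown, with moderate confidence, but not necessarily to prevent it. All three genotypes would share the same warming at collection, with a week to adjust before scoring.

We will request 18°C from egg laying through eclosion for every cross, on cornmeal food with 1 mM trimethoprim as the sole food, and allow about three weeks per set of bottles. Newly eclosed males will then go to plain food at 25°C. Before committing all six cohorts, we will stain brains from a first batch at eclosion for the subunit and Bruchpilot, and proceed with the maintenance experiment only if both knockdown lines still match the control.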